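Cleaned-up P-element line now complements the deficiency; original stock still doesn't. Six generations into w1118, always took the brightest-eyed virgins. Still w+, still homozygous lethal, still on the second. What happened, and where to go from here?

My best bet is that the original carried two insertions on the second, and you kept the wrong one. Recombination in females could separate them, and choosing bright eyes would retain a strongly expressing insertion while a pale one disappeared unnoticed. The survivor would be lethal itself, or tightly linked to a lethal, outside the deficiency.

Alternatively, you still have the intended insertion, but the failure to complement came from a separate mutation that you have crossed away. The remaining lethality would again need to map outside the deficiency, so check that its breakpoints really remove your gene.

To distinguish these, run a PCR across the expected element-flank junction on both stocks, with w1118 as a negative, a reaction internal to the element and a control amplicon for DNA quality. An internal band without the junction means an insertion elsewhere. Repeat both deficiency crosses alongside, ideally adding an independent allele, and score at least 100 progeny each to exclude a mix-up.

If only the original gives the junction band, restart from it with single-female lines from every eye shade, including the palest, comparing flies of the same age and sex. Genotype each mother after she has laid. Positives may still carry both insertions, so continue until carriers give only one pigmented shade, then repeat the PCR and retest complementation before balancing. If both stocks give the band, the insertion probably never caused the lethality over the deficiency, so recheck any phenotypes attributed to it with another allele. If neither does, map both by inverse PCR.

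Keep both stocks meanwhile, since the original may be your only source of the allele. The bright line could be a useful extra control, but don't assume it behaves as wild type.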